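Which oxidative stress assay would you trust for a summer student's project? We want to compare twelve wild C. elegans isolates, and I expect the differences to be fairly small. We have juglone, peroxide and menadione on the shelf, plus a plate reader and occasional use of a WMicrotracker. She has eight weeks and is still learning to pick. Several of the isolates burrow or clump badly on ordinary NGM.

I'd use peroxide survival in 96-well liquid culture, scored by eye. Liquid prevents burrowing, reduces clumping and needs almost no picking. Juglone loses potency within hours, which could swamp small differences, and menadione is awkward to keep dissolved at lethal doses.

1. Spend the first two weeks practicing and finding a dose with N2 and two or three isolates. Try 0.5, 1, 2, 5 and 10 mM hydrogen peroxide for four hours, and choose the dose that kills about half. Dilute it daily from a fresh, refrigerated bottle.
2. Keep all strains fed at 20°C for three generations, then bleach and grow at equal density. Plates with 1% agar and 0.7% agarose limit burrowing. Test young adults, checking stage by eye because isolates develop at different rates.
3. Wash three times in M9 with 0.01% Triton X-100 to stop worms sticking to plastic. Wash consistently, since leftover bacteria destroy peroxide.
4. Dispense about 15 to 20 worms per well in a final 100 µL, with four treated wells and two buffer controls per strain. Code the strains, randomize positions, avoid edge wells and include N2 on every plate.
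5. Stagger dosing to match her scoring speed. At the endpoint, tap the plate and count moving and motionless worms. Short videos let you check her calls later. During the pilot, recover some on food to see whether motionless really means dead.
6. Use weeks three to seven for five or six independent runs, each containing all twelve isolates, leaving week eight for analysis. Fit a binomial mixed model with day and well as random effects. Extra days will help more than extra wells.

If you can book the WMicrotracker for every run, make it the main readout, normalizing each well to its own pretreatment activity. Otherwise, use it to confirm the extremes. I'd skip the plate reader, since variation in worm number and size can obscure small effects.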